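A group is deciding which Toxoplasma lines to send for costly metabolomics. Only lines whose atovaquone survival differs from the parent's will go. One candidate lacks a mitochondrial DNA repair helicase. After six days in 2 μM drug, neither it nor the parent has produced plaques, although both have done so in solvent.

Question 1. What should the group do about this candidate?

They should retest it with a longer incubation before deciding. A plaque requires both survival and enough growth to clear host cells. A repair mutant may stay alive in atovaquone yet look dead on day 6, so they risk excluding the very phenotype they want.

Question 2. How should they run the repeat?

They should allow 4–5 hours for invasion, add drug and leave it on, since a pulse tests recovery. On days 5 and 7, they should examine spare plates for clusters of healthy vacuoles. Separate solvent plates are fixed on days 5–7, and both lines' treated plates around day 12. Support for that day is limited to one lineage, so they should watch when the clusters become countable.

Question 3. Which outcome would justify metabolomics?

The candidate qualifies if its survival, calculated as 100 × treated plaques / solvent plaques with small plaques included, reproducibly differs from the parent's. Higher survival that becomes visible only late suggests tolerance, whereas resistance would be expected to give plentiful early plaques.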